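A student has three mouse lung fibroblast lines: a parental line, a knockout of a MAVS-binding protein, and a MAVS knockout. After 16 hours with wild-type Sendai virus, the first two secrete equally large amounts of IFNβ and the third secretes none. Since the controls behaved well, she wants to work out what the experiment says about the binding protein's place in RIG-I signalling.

Define R(s, b) as knockout output divided by parental output, for stimulus s and branch b. Dispensability predicts R ≈ 1 for every pair. She has measured one.

MAVS carries essentially all the signal, so deleting it drives R towards zero. That control establishes sensitivity to total failure only.

A partial contributor leaves another route working, and whether the remainder suffices can depend on s. Without TRAF6, for example, interferon can be normal with wild-type Sendai yet reduced with strains lacking antagonist C or V. The cause and generality of this are uncertain, so she must measure R again with different stimuli. She should compare those established strains with wild type at equal dose and time, adding Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA.

Signalling also forks below MAVS, so R can depend on b. She therefore needs IL-6 and NF-κB DNA binding, early non-α4 IFNα transcripts for IRF7, and IRF3 dimers.

Ratios below one with several stimuli, corrected by restoring the protein, support a contribution. Ratios near one throughout support dispensability in these fibroblasts, although redundancy remains possible.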